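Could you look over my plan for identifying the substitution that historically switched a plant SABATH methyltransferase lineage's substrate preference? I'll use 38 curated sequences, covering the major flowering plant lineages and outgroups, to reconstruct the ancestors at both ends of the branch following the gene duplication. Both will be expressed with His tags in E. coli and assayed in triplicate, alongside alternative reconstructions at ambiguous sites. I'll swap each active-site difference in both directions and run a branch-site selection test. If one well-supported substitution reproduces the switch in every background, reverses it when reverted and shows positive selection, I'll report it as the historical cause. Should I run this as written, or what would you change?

The claim has two parts: that a substitution changes preference, and that it did so on this particular branch. Reciprocal swaps test the first well. Triplicates should resolve a severalfold change in preference, and comparing substrates within one preparation cancels differences in active enzyme yield. A shared His tag is unlikely to create a reversible switch. Dependence on residues outside the active site would show up as a failed swap, so it would not produce a false success.

The historical part rests on much less information. An unrooted tree of 38 sequences has 73 branches, spread over well above 100 million years and several paralogous groups. Only a handful of sequences are likely to diverge near the two target nodes. Those few largely determine the ancestral states, and the branch between the nodes may compress tens of millions of years and several separate changes.

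Alternative reconstructions help only where the existing data register doubt. In a protein of roughly 370 residues, even a mean posterior probability of 0.95 implies about 18 errors, which those alternatives partly cover. However, the probabilities are conditional on the sampled sequences and tree. Missing early-diverging paralogues could move the duplication, reveal parallel substitutions, or change a residue that presently looks certain. Every swap could then work perfectly in ancestors that misrepresent the history.

The branch-site test offers no independent protection, because it uses the same alignment and tree, and has limited power for a single ancient change. Meanwhile, public genomes and transcriptomes contain hundreds of SABATH homologues or more. Adding them costs days to weeks of computation and curation, compared with months of synthesis, mutagenesis and assays.

Change one thing before ordering genes: rebuild the tree and ancestors from several hundred curated sequences, sampling densely around the duplication. Then run the assays, swaps and selection test as planned on those ancestors. Sparse sampling is a risk, not a demonstrated error, but I am fairly confident that 38 sequences alone are too few to justify naming the historical cause.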